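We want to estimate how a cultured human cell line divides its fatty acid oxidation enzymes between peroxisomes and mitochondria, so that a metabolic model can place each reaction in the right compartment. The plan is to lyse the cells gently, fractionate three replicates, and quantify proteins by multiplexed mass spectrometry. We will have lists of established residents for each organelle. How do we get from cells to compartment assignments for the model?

Start with what produces the signal. For a protein confined to one organelle, the signal in fraction i is roughly x(i) = a × f(i), where a reflects its abundance and detectability, and f(i) reflects the organelle's representation in that fraction. Calculating p(i) = x(i)/Σx cancels a and leaves the organelle's profile. Assignments, and hence the model's reactions, are therefore only as secure as the differences between organelle profiles.

Fractionation sets those differences. An 8–18% equilibrium iodixanol gradient seems the natural choice, and in gently lysed osteosarcoma cells its workflow resolves more overall. However, peroxisomes and mitochondria run close on it, though distinguishably, and finely stepped differential centrifugation separates them better. That advantage isn't established in other cells. Results also differ between labs, for unknown reasons: pelleting followed by denser iodixanol separates the pair well in mouse liver. This leads to the following procedure.

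1. Lyse a pilot batch with a ball-bearing homogeniser in isotonic sucrose without detergent. Remove unbroken cells at 200 × g.
2. Collect nine pellets at increasing force, finishing at 120,000 × g, and keep the supernatant. Purity is unnecessary because the information lies in profile shape.
3. Blot every fraction for mitochondria, peroxisomes, endoplasmic reticulum, lysosomes and endosomes. Endosomal proteins can share the peroxisomal profile, so that shape alone proves no location.
4. Quantify each replicate in one isobaric multiplex and calculate p(i).
5. For each compartment pair, divide the mean distance between marker sets by the mean distance within them, using full profiles. A ratio near one means poor separation.
6. Inspect later principal components before declaring overlap, since the first two can hide a separation.

If both organelles separate reproducibly from each other and from the other three, assign enzymes by their matching markers and build the model. If not, pilot pelleting followed by 20–27.5% iodixanol steps, or give the model a merged class.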